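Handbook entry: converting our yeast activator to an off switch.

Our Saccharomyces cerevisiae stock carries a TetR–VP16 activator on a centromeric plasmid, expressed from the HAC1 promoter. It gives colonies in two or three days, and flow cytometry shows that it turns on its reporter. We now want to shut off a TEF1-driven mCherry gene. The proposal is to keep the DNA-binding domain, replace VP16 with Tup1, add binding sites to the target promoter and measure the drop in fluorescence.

A hasty review would reject this swap as a threat to growth and order a needless redesign. That threat arises when a corepressor is fused directly to Zif268, whose nine-base site occurs by chance dozens of times in yeast. Stray binding probably silences essential genes, even though the matching activator is tolerated. Our construct uses TetR, whose 19-base operator is not expected to occur by chance, and TetR–Tup1 allows normal colony growth. Go ahead with the swap.

1. Assemble TetR, a linker containing an SV40 nuclear localisation signal, and Tup1, in that order. The signal brings the fusion into the nucleus, where Tup1 can act on the target.
2. Keep the HAC1 promoter and the centromeric plasmid. This moderate expression is enough to silence a strong target.
3. Insert four tet operators into the TEF1 promoter driving mCherry. One design should suffice, so there is no need to screen a promoter library.
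4. Prepare a strain carrying that modified reporter and an empty vector. The insertions can change expression by themselves, so this strain is the proper baseline.
5. Transform the fusion into the strain you will actually use, because tolerance of a fusion can depend on background. Expect to pick colonies after the usual two or three days.
6. Measure single cells by flow cytometry. Subtract autofluorescence from both strains, then divide the baseline signal by the repressed signal. Expect repression on the order of a hundredfold.
7. Inspect the histogram, because an average hides cells that escape. Roughly nine in ten should be dark. A small brighter group is expected and may have lost the plasmid.
8. Grow a parallel culture with 50 µM tetracycline, which releases TetR from DNA. Fluorescence should return throughout the population, confirming that the silencing depends on operator binding.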